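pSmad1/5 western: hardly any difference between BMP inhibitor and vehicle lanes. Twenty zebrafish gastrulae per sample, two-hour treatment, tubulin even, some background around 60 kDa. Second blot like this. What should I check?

My first suspicion is that the background is hiding a real drop. pSmad1/5 runs at about 55 to 60 kDa, and gastrula lysates are full of yolk proteins that can give nonspecific signal there, however even the tubulin looks. If you aren't already deyolking, dechorionate, pipette the embryos gently in cold deyolking buffer, spin at 300 g for about a minute and wash once. Work quickly, with phosphatase inhibitors throughout, then lyse straight into hot SDS sample buffer. Run five to ten embryos per lane on an 8% gel, and incubate the primary overnight at 4°C in 5% BSA in TBST.

The next possibility is that the inhibitor is underdosed or has deteriorated. Make a fresh stock, check for precipitate after dilution, and try your current dose alongside a threefold higher one. If you use dorsomorphin dihydrochloride in water, try dechorionating before treatment first, since it can be much less effective with chorions on. Less likely is that the exposure is too short. Two hours should lower pSmad once enough compound gets in, but slow uptake can eat into that window, so starting earlier may help.

You can separate these with one clutch. Set up vehicle, your usual two-hour treatment, and fresh inhibitor from early cleavage, and harvest them all at the same gastrula stage. Add embryos collected before about 2 hpf, which have very little pSmad1/5, as a background lane. Keep ten siblings per treatment in their solutions until tailbud, then wash and score them the next morning.

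If the early-treated siblings are dorsalized but the band is unchanged, detection is the problem, especially if that band also appears in the cleavage-stage lane. If they look normal, suspect the compound, dose or uptake. If only the long treatment reduces the band, lengthen your exposure, and if both now work, blame the old stock.

Should the blot stay ambiguous, switch to whole-mount pSmad1/5 immunofluorescence at shield to 70% epiboly, using identical imaging settings. Loss of the ventral nuclear gradient is much easier to distinguish from yolk background.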